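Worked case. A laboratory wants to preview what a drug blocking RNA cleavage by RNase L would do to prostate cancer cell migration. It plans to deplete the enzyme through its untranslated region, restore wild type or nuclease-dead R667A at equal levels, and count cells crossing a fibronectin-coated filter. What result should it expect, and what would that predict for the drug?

Here an altered protein represents the loss of a single activity. Because functions depend on shared structures, removing one often harms another, and the intended target gets all the blame. Legionella lacking an export adaptor, for instance, also degrades a core secretion component in stationary phase, so even cargo that needs no adaptor appears to depend on it.

R667A may similarly lose more than cleavage, possibly a partner interaction. Expect roughly 1.5 to 2 times as much migration as with wild type, inviting the forecast that a nuclease inhibitor would make cells more motile.

That forecast is unsafe, because Y312A, inactivated through defective activator binding, restrains migration fully. Failure of the standard dead mutant does not establish a need for catalysis. Include Y312A at matched expression, and assay ribosomal RNA cleavage after transfecting the activator 2-5A into these same cells, since the case for cleavage-independent migration rests on this one mutant. If it is inactive yet rescues, do not base the drug forecast on R667A.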